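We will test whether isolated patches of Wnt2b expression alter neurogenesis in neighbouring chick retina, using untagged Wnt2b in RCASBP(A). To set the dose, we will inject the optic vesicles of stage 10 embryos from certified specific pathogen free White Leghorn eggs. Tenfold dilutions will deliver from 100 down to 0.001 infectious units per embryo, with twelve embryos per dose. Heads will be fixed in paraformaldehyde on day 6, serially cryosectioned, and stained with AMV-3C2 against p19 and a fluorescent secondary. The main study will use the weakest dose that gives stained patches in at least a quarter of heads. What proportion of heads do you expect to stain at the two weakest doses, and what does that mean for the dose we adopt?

The two weakest doses deliver 0.01 and 0.001 infectious units per embryo. If infection follows Poisson statistics, about 1% and 0.1% of embryos receive a working particle, so the injections should most likely produce no infected heads among those twenty-four. RCAS spreads, but that only enlarges a patch once something has founded it.

The stain, however, detects p19, a Gag protein shared across avian leukosis viruses, and says nothing about Wnt2b or where the Gag came from. White Leghorns commonly carry endogenous proviruses, some of which express Gag or produce virus. Pathogen free certification excludes exogenous infection without necessarily excluding these. Their expression could be patchy, and serial sectioning gives every patch a chance to make a whole head count as positive.

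Other sources worry me less. Blood cells autofluoresce, but their shape and position in vessels give them away. Nonspecific secondary binding should not outline coherent clusters of neuroepithelial cells. Even a tenfold underestimate of titre would leave the weakest dose infecting only about 1%. Endogenous Gag is harder to dismiss, because it would give real cellular staining regardless of dose.

I therefore expect the curve to flatten above zero. If that floor reaches three heads in twelve, the rule selects 0.001 units, and the main study would examine neurogenesis beside patches that almost never carry the transgene. Actual infection should reach about 10% of embryos at 0.1 units and 63% at one unit.

My forecast is that both weak doses will stain at similar rates, roughly a quarter to a half of heads, and I would adopt one infectious unit instead. I would stain uninjected embryos from the same flock, and confirm patches by Wnt2b in situ hybridisation on adjacent sections, away from its normal expression at the retinal margin. I am very sure that staining at those doses would rarely reflect your virus, but only moderately sure of the proportion, which depends on the flock.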